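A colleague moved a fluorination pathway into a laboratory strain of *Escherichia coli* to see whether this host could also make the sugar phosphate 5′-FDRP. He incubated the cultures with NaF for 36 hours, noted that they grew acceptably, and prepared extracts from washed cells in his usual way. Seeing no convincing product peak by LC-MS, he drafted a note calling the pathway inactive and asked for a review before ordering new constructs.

Most people would first increase enzyme expression, but he should first analyze the culture fluid. In fluoride-fed *Pseudomonas putida*, this charged product accumulates chiefly outside cells, and healthy growth can mask membrane injury. Export may also contribute. Whether *E. coli* behaves similarly needs checking.

He should repeat the incubation and total the recovery-corrected amounts in medium, wash, and cells, with an assay sensitive to submicromolar levels. Propidium iodide staining against an equimolar NaCl control would test the membranes. Until the medium has been examined, his negative conclusion is unsupported.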